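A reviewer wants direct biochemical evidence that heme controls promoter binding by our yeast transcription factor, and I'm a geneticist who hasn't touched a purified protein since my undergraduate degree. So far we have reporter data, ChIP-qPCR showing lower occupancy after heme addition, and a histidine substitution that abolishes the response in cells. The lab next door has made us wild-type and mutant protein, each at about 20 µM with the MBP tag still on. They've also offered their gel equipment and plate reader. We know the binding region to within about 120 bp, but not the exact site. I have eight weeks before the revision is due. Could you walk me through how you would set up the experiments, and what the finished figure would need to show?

I'd use gel shifts with the whole 120 bp region, amplified with a fluorescent primer their imager can detect. Leave MBP on.

First titrate both proteins from 5 nM to 2 µM against 5 nM probe, with nonspecific competitor, on a cold 5% native gel. Then choose a concentration shifting about 70% into a discrete band and add 0.1 to 20 µM hemin, freshly dissolved in DMSO, keeping solvent constant. Allow two weeks for setup, four for triplicates and two for writing.

The figure should show heme displacing wild type but not mutant, with quantified curves, an MBP-only control, and competition by unlabeled promoter but not unrelated DNA. Add plate reader spectra comparing heme binding by both proteins against free hemin.

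Hemin can quench fluorescence, so look for free probe returning as the shifted band fades. If quenching interferes, use biotin detection. Image the wells too, since a ligand can also free probe by preventing protein-DNA precipitation, which your mutant can't exclude. If probe returns from the wells instead, spin out precipitate and compare Kd in solution with and without heme.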